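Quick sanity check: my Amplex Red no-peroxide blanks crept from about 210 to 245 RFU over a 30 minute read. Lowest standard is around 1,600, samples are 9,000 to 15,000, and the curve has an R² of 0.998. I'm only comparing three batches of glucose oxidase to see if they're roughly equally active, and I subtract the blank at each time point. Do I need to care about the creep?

No, you can ignore it. A rise of 35 RFU is about 2% of your lowest standard and less than 0.4% of your sample signals, and subtracting the blank at each time point already takes care of it. Amplex Red slowly oxidises in air and light, including the reader's excitation light, so a little creep is normal.

Go ahead and compare the batches by their slopes over the early, linear part of the read, using the same enzyme concentration and only points that fall within your standard curve.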